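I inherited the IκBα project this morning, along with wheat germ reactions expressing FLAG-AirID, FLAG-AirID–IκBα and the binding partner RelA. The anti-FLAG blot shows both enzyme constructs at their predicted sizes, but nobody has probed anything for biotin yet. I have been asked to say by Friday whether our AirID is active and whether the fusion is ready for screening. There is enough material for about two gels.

My first thought was to add biotin to the free enzyme and look just above 35 kDa. That habit comes from BioID and TurboID. Unfused AirID shows no detectable self-labelling even when active, so a blank there would tell me nothing. Both gels need a separate target.

On the first, I will test catalysis using AirID, biotin, ATP and an AviTag protein of clearly different size, beside a no-enzyme control. I want an enzyme-dependent biotin band on the substrate.

Ordinary BirA could do that much, so the second gel must test proximity labelling. I will mix the fusion with RelA for one hour at 26 °C, add 500 nM biotin and allow three more hours. My controls will be free AirID with RelA, the fusion with a non-binder, and no-template extract.

The fusion can itself become labelled and may run near RelA, so I must check that they resolve. If RelA is labelled well above the controls, we can screen. If only the AviTag test works, I will investigate binding, fusion orientation and accessible lysines.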